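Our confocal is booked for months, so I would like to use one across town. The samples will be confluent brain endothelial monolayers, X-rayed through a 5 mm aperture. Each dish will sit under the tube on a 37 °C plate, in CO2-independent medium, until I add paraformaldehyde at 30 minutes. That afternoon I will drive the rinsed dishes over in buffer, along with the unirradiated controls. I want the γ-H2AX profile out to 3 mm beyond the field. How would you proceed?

I would go ahead with the drive. The time to worry about moving these cultures is the interval between exposure and fixation. Movement then depresses the half-hour signal millimetres from the field, compared with its border, and makes the spread look shorter. In your plan, that entire interval passes on the warm plate under the tube. By the time the dishes reach your car, paraformaldehyde has ended the signalling and preserved the marks, so bumps and sloshing buffer have no living response to alter.

Complete your normal fixation and rinses, and mark the field's position on each dish. Add enough buffer to keep the cells covered, seal the lids and pack the dishes upright. Stain the exposed dishes and controls together, image them with the same settings, and plot control-subtracted counts against distance from the border.

There is no reason to spend cultures comparing driven dishes with ones left behind. Reserve the microscope across town and take the whole set over.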